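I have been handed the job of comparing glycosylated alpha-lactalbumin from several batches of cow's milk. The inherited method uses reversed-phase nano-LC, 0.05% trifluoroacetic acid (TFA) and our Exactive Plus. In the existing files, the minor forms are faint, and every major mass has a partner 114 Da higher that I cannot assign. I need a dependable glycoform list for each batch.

My first instinct is to turn up in-source dissociation, since those partners look like bound TFA. But even 100 V may achieve nothing here, and halving the acid won't clear them. I'll start with All Ion Fragmentation at just 10 eV, because the collision cell can bring adducts down to a few percent. If I can sacrifice some separation, I'll also switch completely to 0.05% difluoroacetic acid. The evidence is limited, so I'll compare fragmentation on and off, watching adduct ratios and sialic acid loss (291.095 Da).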